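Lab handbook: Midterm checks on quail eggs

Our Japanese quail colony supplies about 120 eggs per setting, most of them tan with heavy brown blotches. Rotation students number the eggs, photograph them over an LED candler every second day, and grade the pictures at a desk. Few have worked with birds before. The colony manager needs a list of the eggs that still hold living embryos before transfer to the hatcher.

1. Photograph both ends, because each gives different evidence.

2. Collect age-matched references of known status. Use eggs that hatched to learn when the air cell's border sharpens, since blurring before then is inconclusive.

3. Base your grade on that border, seen around the bright space at the blunt end. Record sharp and smooth as alive, blurred or vague as not alive, and poor pictures as unreadable. The edge softens as dead contents break down.

4. Never require vessels or wait for a blood ring. Blotches can hide both, so living embryos would be failed and dead ones missed.

5. If unsure, inspect the pointed end. A uniformly dark, distinctly edged shadow supports life. Size alone misleads, because decayed yolk also casts a large shadow.

6. Check earlier pictures for a growing shadow, since infertile eggs lack a sharp border too.

7. Test graders blind on fresh images of known living and dead embryos. Support for this cue is limited to ibis, alongside other features.

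8. Have an experienced candler confirm every discard, because beginners often disagree.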